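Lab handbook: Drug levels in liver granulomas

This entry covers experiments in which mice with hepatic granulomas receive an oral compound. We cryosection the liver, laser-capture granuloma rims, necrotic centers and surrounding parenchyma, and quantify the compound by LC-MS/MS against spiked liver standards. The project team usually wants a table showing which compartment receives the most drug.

1. At every necropsy, save parenchyma and hand-trimmed cellular granulomas for conventional homogenization. Laser capture may lose more drug from one tissue than another, even inverting the table, and standards spiked at extraction miss those losses.
2. Check stability in both matrices and keep bench time short, since the compound may decay during dissection.
3. Divide each captured concentration by the same mouse's homogenate concentration for that tissue. Pairing keeps differences between animals out of the estimate.
4. Summarize these ratios as a geometric mean, f, with a confidence interval. Keep the tissues separate, because a pooled factor would leave their ratio uncorrected.
5. Divide captured values by their own f and propagate its uncertainty, because f is itself an estimate. Skip scaling if the preparations agree.
6. For necrotic centers, borrow the granuloma factor and try plausible alternatives, because that choice is an assumption.
7. Plot both preparations before and after scaling to expose remaining disagreement. Mark scaled entries, and note that whole granulomas only approximate rims.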